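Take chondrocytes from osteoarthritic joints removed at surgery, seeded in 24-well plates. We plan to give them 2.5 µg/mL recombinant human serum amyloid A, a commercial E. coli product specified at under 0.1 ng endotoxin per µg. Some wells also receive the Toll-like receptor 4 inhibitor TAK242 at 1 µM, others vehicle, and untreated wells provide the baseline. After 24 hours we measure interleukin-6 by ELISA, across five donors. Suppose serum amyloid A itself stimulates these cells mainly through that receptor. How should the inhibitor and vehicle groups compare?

TAK242 binds the intracellular domain of Toll-like receptor 4 and blocks adaptor recruitment, and 1 µM is normally enough for strong inhibition. A response running mainly through that receptor should therefore be largely lost.

The protein preparation brings some bacterial material with it. At 2.5 µg/mL, the specification limits endotoxin to under 0.25 ng/mL. That upper bound can stimulate monocytes, but chondrocytes have little membrane CD14 and are generally less sensitive, so a dominant contribution is unlikely. Endotoxin signalling would also be blocked by TAK242, leaving the direction of the comparison unchanged. It would matter more if the aim were to prove that serum amyloid A is the agonist, which is assumed here. Bacterial lipoproteins could add a Toll-like receptor 2 signal, but would have to rival the main stimulus to obscure inhibition.

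The inhibitor and its solvent could lower interleukin-6 by harming cells. However, 1 µM TAK242 is generally well tolerated, and the DMSO needed, typically 0.1 per cent or less, is matched in the vehicle wells. Neither should cause substantial cell loss in 24 hours or disturb the ELISA.

The culture conditions could also alter the size of the response. Serum lipoproteins, if present, bind serum amyloid A, plastic adsorbs some protein, and isolation from diseased cartilage can raise baseline secretion. These effects are shared between groups and would need to abolish stimulation almost entirely to hide the difference, which is unlikely at this dose.

Serum amyloid A with vehicle should thus raise interleukin-6 well above baseline, while TAK242, added beforehand and kept present, should bring it much of the way back towards untreated levels. Some residual secretion is compatible with incomplete blockade or other receptors. Absolute concentrations will vary among the five donors, but the inhibitor wells should be consistently lower within each donor.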